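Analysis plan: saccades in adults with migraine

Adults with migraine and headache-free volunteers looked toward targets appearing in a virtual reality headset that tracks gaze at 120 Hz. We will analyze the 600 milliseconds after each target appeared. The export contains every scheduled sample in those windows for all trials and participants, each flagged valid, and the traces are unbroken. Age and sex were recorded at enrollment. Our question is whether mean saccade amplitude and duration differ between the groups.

Choice of model. Group comparisons from headset trackers can mislead when one group has more missing samples, because gaps can clip or divide saccades and make them appear smaller. Percent invalid samples would then belong in the model, even if every recording passed screening. In our analyzed windows, however, loss is zero for everyone, and no trials were discarded to achieve that. There are no gaps to shorten a saccade and no variation from which to estimate a loss slope. We will therefore use the standard comparison.

Procedure. We will detect saccades with identical settings in both groups and calculate one mean amplitude and one mean duration per participant. For each measure, we will fit `outcome ~ group + age + sex` and inspect the residuals for unequal spread and influential observations. Each person contributes one row, so no random intercept is required.

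Reporting. We will give the group differences in degrees and milliseconds with 95% confidence intervals. The methods will state that the analyzed windows contained no invalid samples.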